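A well of prostate cancer cells can glow brighter with a viability dye after anti-androgen treatment, although it holds no more cells. Each cell apparently converts more dye, so an inhibitor passes for a growth stimulant.

Elsewhere, researchers block the cell's protein disposal machinery and expect an introduced protein to accumulate. After long, heavy dosing it can dwindle, because its messenger RNA falls for unknown reasons. Both treatments disturb the making of the signal.

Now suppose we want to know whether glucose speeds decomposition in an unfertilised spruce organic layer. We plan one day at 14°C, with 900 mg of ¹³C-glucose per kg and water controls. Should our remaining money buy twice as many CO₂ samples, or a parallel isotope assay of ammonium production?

Ask what makes our signal. Decomposed material becomes CO₂ only if microbes respire it, just as cells must convert the dye or transcribe the gene. Glucose probably displaces native carbon as fuel while microbes keep digesting organic matter for nitrogen. Extra gas samples might merely sharpen an underestimate.

Buy the ammonium assay. Here native respiration can fall while gross nitrogen mineralisation climbs severalfold, so gas alone may get even the sign wrong. Add ¹⁵N-ammonium at 3 mg N per kg to matching jars, extract at 0, 4 and 24 hours, and calculate production from pool size and label dilution. Unlike counting cells, this is also indirect, so read both fluxes together. If they oppose each other, report decoupling rather than slowed decomposition.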